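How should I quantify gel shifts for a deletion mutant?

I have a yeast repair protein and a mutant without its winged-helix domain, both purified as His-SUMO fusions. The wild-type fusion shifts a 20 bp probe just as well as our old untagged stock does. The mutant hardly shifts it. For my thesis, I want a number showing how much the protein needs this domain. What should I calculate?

Accepted answer: People normally fit both curves and quote the fold change, assuming that a shared tag drops out of the ratio. That fails if the tag blocks a secondary binding patch. Wild type still holds on through its winged helix, while the mutant loses its remaining grip. Your check against the old stock cannot catch this, because it never tested the mutant.

Cut both fusions with SUMO protease and repurify them. Run cut and uncut proteins against 20, 40 and 60 bp probes of similar GC content, at about 1 nM in one buffer. Fit apparent KDs from the fraction bound, then calculate at each length:

R = KD(mutant)/KD(wild type)

Q = R(uncut)/R(cut)

If Q departs from one by more than replicate error, His-SUMO is distorting the comparison. That can happen, though its frequency is unknown. Put the cut proteins' R in your thesis for all three lengths, since a deletion can look harmless on short DNA yet weaken binding on longer DNA. If binding persists but is weaker, say that the domain "contributes".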